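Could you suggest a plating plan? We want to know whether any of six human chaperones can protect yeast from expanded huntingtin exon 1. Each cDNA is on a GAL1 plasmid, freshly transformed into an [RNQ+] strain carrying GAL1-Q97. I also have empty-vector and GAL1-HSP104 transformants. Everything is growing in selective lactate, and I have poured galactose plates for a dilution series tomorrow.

Tonight, shift part of every culture into selective 2% galactose. Tomorrow, equalize densities and spot tenfold dilutions from both precultures. Q97 aggregates within hours, before a co-induced chaperone may be able to act, so even Hsp104 can give only scattered colonies straight from lactate. Judge your chaperones mainly by uniform growth after preinduction, with empty vector still inhibited. Count isolated colonies in the lactate set too, since a recurring excess over vector supports suppression, probably through gradual Rnq1 seed loss. Evidence for this approach is limited, so check that your two controls separate.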